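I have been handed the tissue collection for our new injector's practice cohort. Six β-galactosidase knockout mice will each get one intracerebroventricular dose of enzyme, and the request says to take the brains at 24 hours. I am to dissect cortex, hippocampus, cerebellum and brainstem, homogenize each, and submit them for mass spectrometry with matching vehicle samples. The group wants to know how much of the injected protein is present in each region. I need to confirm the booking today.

These numbers come from peptides in homogenized tissue, so enzyme counts whether it sits beside a vessel, between cells or inside them. A one-day harvest would worry me if I were staining for activity in neurons after a single dose, since that takes about two days to appear. But I have been asked for regional totals, and bulk spread happens within a day. I will confirm the 24-hour collection, process the vehicle samples alongside, and report the amount per region without claiming anything about cell type.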